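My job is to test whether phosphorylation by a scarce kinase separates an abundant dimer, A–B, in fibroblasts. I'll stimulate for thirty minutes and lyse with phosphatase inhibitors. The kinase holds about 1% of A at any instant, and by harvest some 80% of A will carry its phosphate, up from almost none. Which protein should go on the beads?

So little is kinase-bound that I wonder about an unchanged majority masking the effect. That happens with Akt and TSC1–TSC2, where one must precipitate the kinase and compare the accompanying subunits to see the change.

But masking requires the altered molecules to remain rare. Mine keep their phosphate after the kinase moves on, and end up as most of the pool. If half of those lose B, the total falls by 40%, which a blot can show.

I'll do the ordinary subunit pulldown, with an antibody that recognises A regardless of phosphorylation. I'll include the usual inputs and IgG, blot for both subunits, and compare B/A before and after stimulation.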